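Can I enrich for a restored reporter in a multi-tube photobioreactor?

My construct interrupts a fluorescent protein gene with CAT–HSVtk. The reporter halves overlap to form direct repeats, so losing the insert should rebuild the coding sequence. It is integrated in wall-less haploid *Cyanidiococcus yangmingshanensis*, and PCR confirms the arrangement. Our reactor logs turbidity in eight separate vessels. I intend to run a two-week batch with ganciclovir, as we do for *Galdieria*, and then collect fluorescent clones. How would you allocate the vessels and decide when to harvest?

Before allocating vessels, replace ganciclovir with 5-fluoro-2′-deoxyuridine (5-FdU). Your design depends on killing cells that retain the insert, and a drug that does so in *Galdieria* need not do so in a related genus. Ganciclovir causes only mild growth inhibition in CAT–HSVtk *Cyanidiococcus*. You would record a respectable turbidity curve produced almost entirely by cells with an interrupted reporter. HSVtk converts 5-FdU into 5-FdUMP, which blocks thymidylate synthase and kills those cells.

1. Obtain 5-FdU, also sold as floxuridine. Check the label, since 5-fluorouracil and 5-fluoroorotic acid are different compounds.
2. Wash the reporter strain and wild type into an acidic medium such as MA, with no chloramphenicol.
3. Give each strain four vessels, containing 0, 5, 10 and 20 µg/mL 5-FdU. The expected working dose is 10 µg/mL, or about 41 µM. Both dose and timing rest on one haploid background, so the neighboring concentrations check your own conditions.
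4. At seven days, examine samples under the microscope, because dead cells also scatter light. Choose a concentration at which most of the reporter strain has died and wild type remains alive. Should all concentrations merely slow it, try a different HSVtk substrate before redesigning the construct.
5. Leave the chosen vessel running in batch mode, replacing evaporated water, even if its trace is flat. Recombinants should appear at roughly three weeks, so stopping at two could mean discarding a successful selection.
6. Harvest the regrowth and isolate clones. Fluorescence is a useful first screen, but confirm excision with primers flanking the insert and with primers inside it.
7. Check that the clones are sensitive to chloramphenicol again. An inactivating HSVtk mutation can let a cell survive with the insert still in place.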